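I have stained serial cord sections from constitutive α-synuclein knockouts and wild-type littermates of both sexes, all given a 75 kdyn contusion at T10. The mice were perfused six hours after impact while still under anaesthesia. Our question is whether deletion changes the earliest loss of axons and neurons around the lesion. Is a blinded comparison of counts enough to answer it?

Yes, go ahead with the counts. These knockouts can mislead you when walking is used to judge protection, because weak dopamine drive may depress stepping despite good axon sparing. That is when you would score locomotion before and after a D1/D5 agonist. Your experiment ended under anaesthesia and measures tissue directly, so there is no stepping score to misread.

Count axons and neurons on coded sections at matched distances, out to about 600 µm from the epicentre. Treat each mouse as one replicate, compare genotypes by sex, and limit your conclusion to early tissue loss.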